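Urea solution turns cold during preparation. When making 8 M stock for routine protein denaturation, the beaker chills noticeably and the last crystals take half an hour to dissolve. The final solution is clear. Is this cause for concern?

No, that's normal. Urea absorbs heat as it dissolves, and at 8 M this chills the beaker considerably. Cold water also holds less urea, so the last crystals linger until the solution warms up again. Your clear stock is fine to use.

To speed things up, stir it in a water bath at 25 to 30 °C. For 100 mL, add 48.0 g of urea to about 50 mL of water or buffer, since the solid contributes a lot of volume. Let it return to room temperature before adjusting the pH and making up to the mark.

Avoid strong heating or autoclaving, which speeds the formation of cyanate that can carbamylate your protein. For the same reason, make it fresh on the day or freeze single-use aliquots. If crystals appear in the cold, redissolve them completely and mix before pipetting.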